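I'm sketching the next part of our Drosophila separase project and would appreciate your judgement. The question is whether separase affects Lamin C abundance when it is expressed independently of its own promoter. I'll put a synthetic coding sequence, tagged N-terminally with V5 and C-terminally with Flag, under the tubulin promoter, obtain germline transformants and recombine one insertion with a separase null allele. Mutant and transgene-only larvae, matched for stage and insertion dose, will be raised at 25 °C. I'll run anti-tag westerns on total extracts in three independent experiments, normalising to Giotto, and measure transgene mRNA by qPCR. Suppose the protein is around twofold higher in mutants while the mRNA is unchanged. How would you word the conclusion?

The tubulin promoter takes Lamin C's own transcriptional control out of the comparison, and the tags distinguish the transgene product from endogenous protein. Both groups carry the same insertion at the same dose, so position effects and any influence of the tags are shared. With mRNA unchanged, the extra protein points to a step after transcript accumulation.

I do wonder about tissue composition, since separase mutants have underdeveloped brains and imaginal discs. But those are a small share of a whole larva, the transgene is broadly expressed, and you've matched stages, so their loss is unlikely to double the normalised signal. Steady-state levels won't distinguish faster translation from slower degradation, so I'd keep the wording at abundance and leave direct cleavage for a separate experiment.

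I'd write: "Loss of separase increases tagged Lamin C expressed from the tubulin promoter approximately twofold without changing transgene mRNA, indicating that separase limits Lamin C abundance post-transcriptionally, independently of the Lamin C promoter."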